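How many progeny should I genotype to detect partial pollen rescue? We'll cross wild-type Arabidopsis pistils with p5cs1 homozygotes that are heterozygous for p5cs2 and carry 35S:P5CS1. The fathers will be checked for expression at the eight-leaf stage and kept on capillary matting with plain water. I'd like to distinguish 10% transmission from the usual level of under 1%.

A power calculation presumes that the treatment is present when it matters, and yours is confirmed only long beforehand. If it wears off, a larger sample just makes an empty negative more convincing.

The fathers' transgene can switch off around flowering, so you might confidently reject rescue using flowers that never had extra proline. Dropping the affected lines might leave none.

About 100 progeny per group will do, once the supply is secured. Water with 100 mM NaCl twice weekly from the onset of flowering through the last cross. For unknown reasons, this can restore floral proline without apparent further pollen damage. Support is slim, so grow transgenics, untransformed mutants and wild type with and without salt, check wild-type pollen, and assay at least three inflorescence samples each. Cross from flowers formed under treatment, and start genotyping only when proline in salted transgenics clearly surpasses salted mutants and approaches unstressed wild type.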